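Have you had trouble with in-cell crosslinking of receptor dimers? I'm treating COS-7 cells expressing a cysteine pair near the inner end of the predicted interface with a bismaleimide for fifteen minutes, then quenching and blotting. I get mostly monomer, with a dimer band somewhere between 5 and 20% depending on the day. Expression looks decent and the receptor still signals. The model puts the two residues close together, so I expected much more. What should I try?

I'd try the reaction in permeabilized cells or washed membranes first. Your cysteines are on the cytoplasmic side, where millimolar glutathione consumes incoming maleimide, which could explain both the low yield and the variability. That said, 5 to 20% is common for a real contact, so it doesn't count against your model.

These are the causes I'd consider, in order:

1. Too little active reagent reaches the site. Permeabilize with about 25 µg/mL digitonin for five minutes, rinse away the cytosol and crosslink in thiol-free buffer at pH 7.0 to 7.2. Incomplete permeabilization can limit the yield even with excess reagent, and the dose needed depends on your cells, so also try 10, 50 and 100 µg/mL. Use the lowest that gives maximal dimer while preserving ligand binding, if you can measure it. Make the crosslinker stock fresh in dry DMSO, and keep cell density and temperature constant.
2. The crosslinker dose is wrong. Excess reagent caps each cysteine with its own crosslinker molecule and prevents bridging, so more can give you less. Try 5, 20, 100 and 500 µM for fifteen minutes, quenching with 10 mM DTT.
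3. The geometry is unfavorable. Nearby residues can still point away from each other. Compare BMOE, BMB and BMH, which span roughly 8, 11 and 13 Å, then move the cysteines by one residue or one helical turn.
4. Only some receptors are dimeric at any moment. Signaling doesn't show that most are paired, and immature receptor can swell the monomer band. Try adding ligand, and quantify the mature form separately.

The quickest test is that crosslinker series in intact and permeabilized cells side by side. Improvement after permeabilization points to glutathione or access, and a peak at intermediate doses points to capping. A low plateau in both suggests geometry or limited dimerization, provided more digitonin doesn't raise it. Include DMSO alone and the receptor without your cysteines, plus a cysteine facing away from the interface to control for random collisions. Avoid boiling, since aggregates can mimic dimers.

If bismaleimides stay poor, try copper phenanthroline on membranes, quench with NEM and EDTA, and run a nonreducing gel. Direct disulfide formation avoids capping and is a stricter test of proximity.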